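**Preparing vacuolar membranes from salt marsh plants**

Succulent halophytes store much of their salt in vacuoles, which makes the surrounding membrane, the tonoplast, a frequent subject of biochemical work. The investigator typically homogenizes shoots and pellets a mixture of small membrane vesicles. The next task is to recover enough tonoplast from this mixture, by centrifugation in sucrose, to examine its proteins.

Tonoplast is not always the lightest membrane. In Salicornia bigelovii shoots, its estimated density is 1.11–1.13 g/mL (26–31% w/w sucrose), so most would sink through the traditional 22% step. Other species may differ, and an unfamiliar one should be calibrated first.

Centrifuge its microsomes to equilibrium on a continuous 20–45% gradient. Determine each fraction's density by refractometry, and find where most of the V-ATPase lies relative to markers for other membranes. Then prepare two layers, one slightly lighter and one slightly denser than that peak, and recover the band between them.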